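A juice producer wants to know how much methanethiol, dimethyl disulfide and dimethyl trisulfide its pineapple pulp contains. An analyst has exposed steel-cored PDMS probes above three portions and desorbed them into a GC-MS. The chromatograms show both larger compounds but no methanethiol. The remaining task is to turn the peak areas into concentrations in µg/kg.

Direct conversion could wrongly declare methanethiol absent and overstate the trisulfide. To see why, write the thiol's area as A = k × f × u × C, where C is concentration, f the fraction collected, u the fraction surviving unchanged and k the detector response.

A carbon coating aims to increase f, which achieves nothing if u approaches zero. Any thiol converted to polysulfides also adds to their areas. Oxidation on steel would do both, although this mechanism remains unproven.

To protect u, avoid the steel core. To raise f, combine a thin-film SPME device's surface with the capacity of one glass-jacketed PDMS stir bar. Uptake takes time, so suspend both for 150 minutes at 40 °C above 3 g of still pulp and internal standard, sealed in a 20 mL vial. Desorb them together so that their loads add.

Standards in pulp then give the slope S = kfu, and C = A/S. Because agreement among laboratories is uneven, test this with roughly 10 µg/kg of added methanethiol alone. Its peak should rise while the polysulfide peaks hold steady.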